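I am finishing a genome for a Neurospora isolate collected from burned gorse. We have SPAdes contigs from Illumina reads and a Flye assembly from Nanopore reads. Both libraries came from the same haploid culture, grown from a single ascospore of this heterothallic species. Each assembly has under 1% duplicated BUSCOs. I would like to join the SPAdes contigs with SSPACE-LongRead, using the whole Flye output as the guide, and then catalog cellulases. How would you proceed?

Your plan is sound. The time to worry about a guide is when it contains multiple haplotypes, as happens with a diploid's megabubbles export or an assembly of pooled individuals. Scaffolding can then turn alleles into apparent extra genes, even from clean contigs. Both of your libraries come from one haploid culture, so there is no second allele to import, and your BUSCO scores agree with that. Use the whole Flye assembly. You have no pseudo-haplotype to select and no reason to purge haplotigs.

I would work in this order.

1. Screen both assemblies for bacterial contamination and set the mitochondrial contigs aside, so that neither gets joined to nuclear sequence.
2. Polish the Flye assembly with the Illumina reads. Any guide sequence used to fill gaps could otherwise introduce small insertions and deletions that disrupt gene models.
3. Run SSPACE-LongRead with the SPAdes contigs as input and the polished assembly in place of long reads.
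4. Map the Nanopore reads to the scaffolds and inspect the joins. Break those that lack spanning reads, paying particular attention to repeats.
5. Record length, N50, gap content and BUSCO scores for both inputs and the output, as for any assembly. If polished Flye alone is more contiguous and equally complete, you can simply use it as the reference.
6. Soft-mask repeats, predict genes with protein or transcript evidence, and assess the predictions with BUSCO, keeping one isoform per locus.
7. Assign carbohydrate-active enzyme families and inspect candidate cellulases for split or fused models.

If similar cellulase genes appear at separate, well-supported positions with ordinary coverage, count them as paralogs. Removing them for their resemblance would risk discarding the very genes you set out to catalog.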